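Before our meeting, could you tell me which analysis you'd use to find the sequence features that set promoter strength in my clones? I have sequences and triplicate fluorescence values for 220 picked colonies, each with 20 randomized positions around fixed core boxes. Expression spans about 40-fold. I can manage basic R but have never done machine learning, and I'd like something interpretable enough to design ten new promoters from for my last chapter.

I'd use linear regression on log fluorescence, with each randomized position as a four-level factor. That estimates the effect of every base at every position, which you can design from directly. With 60 parameters and 220 clones, use ridge regression, which shrinks noisy estimates.

Subtract background, divide by culture density, take logs and average the triplicates so that each unique sequence has one row. Drop clones with indels, core mutations or mixed reads. Make a 0/1 column for each base at each position, then run cv.glmnet from the glmnet package with alpha = 0. Plot the coefficients as a heatmap to see which positions matter.

If your boxes and spacing are near consensus, the strongest variants may not have survived cloning. Check base frequencies across all 220 against your oligo design. If they're very skewed, clone the same oligos without the boxes and compare yield and sequences to separate selection from synthesis bias. Under selection, enriched motifs may weaken promoters, and your maximum is only a lower bound.

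Setting keep = TRUE in cv.glmnet saves the cross-validated predictions, which you should plot against your measurements before designing anything. If a few positions dominate, lasso (alpha = 1) gives a simpler model. If prediction is poor, try adding features such as upstream AT content or an extended −10 motif, or fall back on modifying your measured clones at a few positions each.

For the ten designs, choose sequences spanning the predicted range, including two or three that combine the most favourable bases. Those may fall short of prediction, because strength tends to saturate. Check for accidental restriction sites, and measure them alongside a few original clones so that both datasets share a scale.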